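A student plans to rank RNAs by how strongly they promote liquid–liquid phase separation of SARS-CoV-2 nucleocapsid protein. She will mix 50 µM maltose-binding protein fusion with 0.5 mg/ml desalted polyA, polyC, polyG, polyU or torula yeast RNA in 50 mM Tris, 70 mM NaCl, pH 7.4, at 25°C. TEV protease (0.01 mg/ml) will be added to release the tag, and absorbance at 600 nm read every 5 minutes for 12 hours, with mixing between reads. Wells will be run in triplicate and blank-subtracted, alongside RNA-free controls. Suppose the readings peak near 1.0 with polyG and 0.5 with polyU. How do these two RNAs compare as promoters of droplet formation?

Absorbance at 600 nm reports scattering, which depends on the number, size and refractive index of particles, whether or not they are liquid. Ranking by turbidity therefore requires the RNAs to make the same kind of material.

That is doubtful for this pair. PolyU is flexible and largely unstructured, so it readily forms liquid droplets with a basic protein such as nucleocapsid. PolyG forms very stable G-quadruplexes that link strands into networks. Sodium at 70 mM supports these structures, and desalting will not reliably remove them. Adding a multivalent RNA-binding protein is likely to produce irregular aggregates or arrested gels, which scatter strongly. If these supplied just over half of the polyG signal, the apparent ranking would reverse, and they could easily supply nearly all of it. Her RNA-free controls would miss this because the aggregation needs the RNA, and mixing would keep the clumps suspended.

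I wouldn't conclude that polyG is twice as effective, or even the better droplet promoter. It gives twice the peak turbidity, but the likeliest explanation is that polyG makes aggregates or gels while polyU makes true droplets. She should image both around the peak and later, looking for spheres that fuse and round up versus irregular clusters, and check photobleaching recovery and RNA-only wells. She can then rank the RNAs that give confirmed liquids by the protein concentration at which droplets first appear.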